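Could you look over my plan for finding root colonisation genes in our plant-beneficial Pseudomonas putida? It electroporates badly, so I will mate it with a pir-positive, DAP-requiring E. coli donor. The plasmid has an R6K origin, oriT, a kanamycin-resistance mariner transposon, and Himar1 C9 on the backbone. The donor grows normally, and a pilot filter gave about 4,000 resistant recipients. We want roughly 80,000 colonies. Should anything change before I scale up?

Keep C9 and scale up. A gentler enzyme becomes useful when a host must maintain transposase and transposon on a replicating plasmid and cannot do so through expansion. Your R6K origin needs the Pir protein, which P. putida lacks. The plasmid is therefore a suicide vector in the recipient, and high activity helps the transposon jump before it disappears.

1. Set up about 25 independent filters under the pilot conditions, which gives some margin over the 20 your yield implies.
2. Keep recovery short to limit sibling colonies.
3. Plate on kanamycin without DAP, alongside donor-only and recipient-only controls.
4. Check a few dozen colonies by PCR for presence of the transposon and absence of the backbone.
5. Pool the colonies, freeze aliquots, and sequence the transposon-chromosome junctions.
6. Add matings if unique sites are still rising at adequate read depth.

Then compare insertion abundances in the inoculum and on the roots. There is no reason to add a riboswitch or test plasmid maintenance in the recipient.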